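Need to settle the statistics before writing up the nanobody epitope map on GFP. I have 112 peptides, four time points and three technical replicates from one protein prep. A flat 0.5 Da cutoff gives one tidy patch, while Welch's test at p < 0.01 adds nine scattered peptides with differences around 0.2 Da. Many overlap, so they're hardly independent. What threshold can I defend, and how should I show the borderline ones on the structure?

Use a hybrid test, requiring each difference to pass both Welch's test at p < 0.01 and a global threshold calculated from your own replicate scatter. This is the approach of Hageman and Weis, and it is easier to defend than a flat 0.5 Da. With 448 comparisons, you would expect up to four or five chance hits from Welch's test alone, and triplicates sometimes give misleadingly small variances.

Pool the variances across peptides and time points for each state. Divide each pooled variance by three, add them, take the square root, and multiply by 4.60, the two-sided 99% t value for four degrees of freedom. A pooled SD of 0.05 Da in both states gives a threshold of 0.19 Da, while 0.08 Da gives 0.30 Da. Apply it to individual time points, and accept that some of the nine may pass.

To call a region protected, I would also require a same-direction difference at two time points or in two overlapping peptides. Overlap helps rule out assignment errors, but those peptides share injections, so don't combine their p values. If a reviewer wants false discovery control, add Benjamini-Hochberg, which generally tolerates this kind of positive correlation.

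On the structure, use dark blue for regions meeting all criteria, pale blue for borderline protection, light gray for no detected change and dark gray for no coverage. Use reds for any increases. Leave out the first two residues of each peptide, which retain little label. Call only the coherent patch the candidate epitope, since distant protection may be indirect. Include a Woods plot with the threshold marked, and put a volcano plot and all uptake curves in the supplement.

State that the replicates are technical and come from one preparation, and that the main patch also survives the 0.5 Da cutoff. If you want to make a claim about the scattered sites, first repeat their most informative time point with a second preparation.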